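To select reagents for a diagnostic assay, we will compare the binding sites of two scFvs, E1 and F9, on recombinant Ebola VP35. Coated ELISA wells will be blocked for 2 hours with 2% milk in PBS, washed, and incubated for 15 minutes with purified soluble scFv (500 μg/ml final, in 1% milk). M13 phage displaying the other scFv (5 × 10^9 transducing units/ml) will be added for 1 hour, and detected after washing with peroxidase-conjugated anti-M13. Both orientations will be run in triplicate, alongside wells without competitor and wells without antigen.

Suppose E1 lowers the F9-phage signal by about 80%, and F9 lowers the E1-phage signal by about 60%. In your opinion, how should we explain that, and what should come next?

Let's put the amounts side by side. At roughly 27 kDa, 500 µg/ml of scFv is about 18 µM. The phage are about 8 pM by transducing units, perhaps ten or more times that as particles. A well holds at most a few picomoles of VP35, against roughly 2,000 picomoles of competitor in 100 µl. So the competitor won't run out, and even with micromolar affinity it should occupy most of its sites within 15 minutes. It also stays present during the phage incubation.

Could that much protein suppress binding non-specifically? We already have 10 mg/ml of milk solids, roughly 3 to 4 mg/ml of protein, on a blocked surface. Adding 0.5 mg/ml is a modest increment. To remove 60 to 80% of the signal, both preparations would have to be unusually sticky or aggregated. That is possible, but much less likely than competition between two VP35 binders.

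Should the unequal, incomplete inhibition bother us? Each soluble scFv comes and goes during the hour, allowing phage to capture vacated sites, and any phage displaying several copies will hold on more tightly. Modest differences in off-rate, active fraction or display can readily give 80% against 60%, so we don't need separate sites to explain the gap. The antigen-free wells tell us how much of the remainder is background.

We should read this as reciprocal competition: E1 and F9 most likely bind overlapping sites, or sites close enough to obstruct each other, though not necessarily the same residues. Next we titrate each competitor against both phages, with self-competition defining full blocking and an irrelevant scFv as a cheap confirmation. For the diagnostic, we put them in one epitope bin, keep the better performer and seek a non-competing sandwich partner. VP35 oligomerises, so this pair might still form a sandwich, but that wouldn't show that their sites differ.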